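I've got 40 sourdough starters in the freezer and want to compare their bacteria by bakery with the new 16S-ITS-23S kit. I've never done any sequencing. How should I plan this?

Book a sequencing facility before opening the kit. It needs long reads, so confirm whether it is designed for PacBio or Nanopore, and ask for a quote covering library preparation and analysis. All 40 starters should fit in one run at 10,000 reads each.

- Check your replication. Aim for at least three to five independent starters per bakery, since repeat tubes of one starter only describe that starter. Record flour, feeding routine and time frozen.
- Practise on four samples first. Extract about 200 mg of mixed starter using the kit's lysis method or a food DNA kit with brief bead beating, then quantify by Qubit.
- Follow the kit's PCR settings and check product size on a gel. If it fails, dilute the DNA tenfold to reduce inhibitors.
- Mix bakeries across batches, and include extraction blanks, a PCR blank and a commercial mock community containing lactobacilli.
- Request a species abundance table with flour chloroplast and mitochondrial reads removed. Compare bakeries using stacked bar charts, a Bray-Curtis ordination and PERMANOVA.
- Long amplicons can miss even an abundant genus in some samples, creating false bakery differences. Your kit may be fine, but check that every bacterium in the mock appears, and order short-read 16S on a few extracts per bakery, including any that seem to lack a major genus.

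Expect a few dominant lactic acid bacteria per starter, so sequence variants may distinguish bakeries better than species do. Yeasts need a separate fungal assay.

If you lack a molecular lab, send frozen subsamples on dry ice and have the facility do everything. Either way, keep a frozen backup of each.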